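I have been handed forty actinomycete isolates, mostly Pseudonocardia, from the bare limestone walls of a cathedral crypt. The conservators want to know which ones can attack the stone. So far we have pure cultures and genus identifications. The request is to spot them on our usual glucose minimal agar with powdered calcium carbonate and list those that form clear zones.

These walls offer little carbon, so the sugar worries me. In cave Streptomyces, glucose can suppress clearing on minimal agar, hiding most dissolvers, even though it helps on dilute nutrient agar. I don't know whether Pseudonocardia behaves likewise, but paired plates will tell me. My primary medium will be minimal agar with 2 g/l CaCO₃ and no added sugar, and its partner will differ only by 5 g/l glucose. I'll spot everything on both, incubate for four weeks at 28°C beside uninoculated plates, score growth and halos separately, and list isolates clearing either.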